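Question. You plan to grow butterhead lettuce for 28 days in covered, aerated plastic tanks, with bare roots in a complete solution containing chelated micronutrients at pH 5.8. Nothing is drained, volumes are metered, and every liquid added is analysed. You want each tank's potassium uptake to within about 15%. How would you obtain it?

Model answer. Transpiration changes concentrations, but metered volumes let us work in masses.

The convenient method credits the crop with everything that leaves the water. Any estimate by difference runs high if a second route removes an appreciable share. Manganese is the warning here: even chelated and at this pH, anywhere from none to over half of its depletion can be absent from the plants, roots included. For that element, depletion is only an upper bound, and uptake requires dry masses and tissue concentrations.

This question, however, concerns potassium. It forms no gas, stays soluble in nutrient solution, and has no growing medium to bind to here. Like most nutrients, it should balance within about 10%, which meets the requirement.

Use depletion. Add up the potassium in the starting solution, refills and pH adjustments, subtract final concentration times final volume, and report the difference as uptake.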